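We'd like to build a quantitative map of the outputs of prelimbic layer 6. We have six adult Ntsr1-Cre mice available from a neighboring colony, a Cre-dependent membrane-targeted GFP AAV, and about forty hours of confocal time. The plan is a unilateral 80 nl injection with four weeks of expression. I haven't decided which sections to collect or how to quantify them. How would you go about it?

I'd start with the words "layer 6", because your only guarantee of that is a reputation the line earned elsewhere in the cortex. A transgene responds to each cell's regulatory state, and that needn't track the same layer in every area. Sampling designed around the expected cells can then conceal that different ones were labeled.

If you spent your forty hours on the thalamus, you might miss a major target. If you imaged everything without locating the cell bodies, you might publish a layer 5a map under a layer 6 title.

Both are possible with prefrontal Ntsr1-Cre, and labs don't get the same result. Labeling may be limited to a smallish set of layer 5a cells with dense accumbens axons (GN220), or lie chiefly in layer 6 with dense mediodorsal thalamic axons (a line listed as GN209). Ask your neighbors which they keep, but check the anatomy regardless, since the link to founder line is untested.

Section the whole brain and immunostain GFP. At the injection site, count labeled cells against calbindin (layer 2/3), Ctip2 (layers 5b and 6) and FoxP2 (layer 6). A parvalbumin-poor layer 2/3 will confirm that you are in prelimbic cortex. Survey one section every 300 micrometers, then take confocal stacks in both accumbens and thalamus, plus any other labeled targets. Divide axon length by imaged volume, and compare targets as ratios within each animal. Process two mice first, and if their cells are in layer 5a, obtain FoxP2-Cre for the layer 6 map.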